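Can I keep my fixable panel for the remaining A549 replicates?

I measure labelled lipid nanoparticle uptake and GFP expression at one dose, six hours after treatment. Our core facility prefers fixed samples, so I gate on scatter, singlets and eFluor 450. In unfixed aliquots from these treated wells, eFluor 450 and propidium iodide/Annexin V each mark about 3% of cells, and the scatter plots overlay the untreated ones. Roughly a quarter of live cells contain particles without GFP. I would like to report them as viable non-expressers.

Keep the fixable panel and report those cells as viable, particle-positive and reporter-negative at six hours.

That description goes wrong when lipid nanoparticles create a separate group of injured cells with lower forward scatter. Those cells take up particles, make hardly any reporter and can partly escape detection by eFluor 450, although propidium iodide and Annexin V stain them. Your treated cells have the same scatter as your controls, and the stains agree on the treated wells themselves. There is therefore no hidden damaged group to account for a quarter of your sample, and ordinary gating is enough for this dose and time.

Run the replicates as planned. Exclude debris, doublets and dye-positive events, set the particle and GFP thresholds with controls fixed in the same way, and report the percentages and median intensities along with viability. Delayed expression and inefficient endosomal escape are both fair possibilities to discuss, although a single time point cannot tell you which applies.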